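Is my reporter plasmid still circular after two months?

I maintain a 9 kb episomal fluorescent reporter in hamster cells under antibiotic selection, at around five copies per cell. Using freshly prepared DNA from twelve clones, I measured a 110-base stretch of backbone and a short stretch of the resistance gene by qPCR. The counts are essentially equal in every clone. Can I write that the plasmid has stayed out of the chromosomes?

Not yet. A plasmid that opened outside those two stretches could integrate and keep both signals.

Design overlapping 1–2 kb probe assays around the entire circle, with an equally long reference covering the resistance gene. Give each its own reaction, standard curve and longer extension. Divide every count by the reference, and suspect integration if even one ratio falls below the spread of intact plasmid controls.

This adapts an HPV assay, so verify some clones by junction sequencing. Complete tandem insertions can still pass, and circles with deletions can fail.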